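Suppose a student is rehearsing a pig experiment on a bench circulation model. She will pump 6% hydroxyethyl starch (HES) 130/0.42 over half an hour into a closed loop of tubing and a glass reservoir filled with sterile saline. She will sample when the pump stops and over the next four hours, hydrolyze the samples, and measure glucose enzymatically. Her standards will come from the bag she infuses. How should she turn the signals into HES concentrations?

Most people would divide the sample signal by the standard signal and multiply by the standard's concentration. Following the signal back to its source shows that this is correct here.

Let C be the HES concentration and f the fraction of its glucose units that are unsubstituted. Hydrolysis releases both substituted and unsubstituted units, but the enzyme detects only the latter. Within the linear range, the blank-corrected signal is

S = k × C × f,

where k covers glucose units per gram, hydrolysis yield, dilution and instrument response. When sample and standard share k, the usual calculation gives

C(reported) = C(standard) × S(sample) / S(standard) = C(sample) × f(sample) / f(standard).

The result is thus right when the two fractions match, and low when the sample is more substituted than the standard.

They cannot be assumed to match after infusion into an animal. In pigs, the enzymatic result can be about a fifth below a total-glucose result by the end of a half-hour infusion, probably because amylase cleavage and clearance remove lightly substituted material first. Such samples call for total glucose from the first time point.

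This loop, however, contains sterile saline. Nothing in it metabolizes starch, so every sample holds undegraded HES from the same bag as the standard. The ratio of the fractions is one, both at pump stop and four hours later.

The procedure follows directly.

1. Dilute the bag in saline to make standards bracketing the expected concentrations, and keep some pre-infusion loop fluid as a blank.
2. Hydrolyze and neutralize samples, standards and blank identically.
3. Measure glucose enzymatically, subtract the blank, and confirm that the standards are linear.
4. Calculate C(standard) × S(sample) / S(standard), allowing for any extra dilution.

She should use the enzymatic assay at every time point and report those concentrations without correction.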